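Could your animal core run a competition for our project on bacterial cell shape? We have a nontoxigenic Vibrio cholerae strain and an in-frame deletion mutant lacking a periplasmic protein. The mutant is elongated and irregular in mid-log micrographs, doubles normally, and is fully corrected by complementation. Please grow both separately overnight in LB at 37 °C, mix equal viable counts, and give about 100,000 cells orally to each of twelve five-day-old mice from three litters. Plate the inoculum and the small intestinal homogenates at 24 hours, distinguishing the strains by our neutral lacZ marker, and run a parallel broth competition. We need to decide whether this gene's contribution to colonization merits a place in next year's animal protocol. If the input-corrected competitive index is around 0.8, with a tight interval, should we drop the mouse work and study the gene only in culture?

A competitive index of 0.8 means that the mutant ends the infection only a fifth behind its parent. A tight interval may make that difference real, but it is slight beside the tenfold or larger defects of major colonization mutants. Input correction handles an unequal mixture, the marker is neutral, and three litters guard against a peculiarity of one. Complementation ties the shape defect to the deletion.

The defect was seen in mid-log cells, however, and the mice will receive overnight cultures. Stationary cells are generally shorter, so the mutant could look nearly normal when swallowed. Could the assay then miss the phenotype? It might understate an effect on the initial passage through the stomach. The same applies to the first contact with bile and the passage into mucus, which may both precede renewed division. Those steps help decide which cells found the population. Later growth need not make up for the missed test, because the founders may by then be sheltered, and this mutant doubles normally even when misshapen. A tight interval around 0.8 would thus describe overnight cells accurately while leaving room for a substantial defect in growing ones. Nothing supplied tells me whether that defect exists or how large it would be, so it needs a direct comparison.

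I would add a group receiving both strains from exponential cultures, at the same dose of about 100,000 viable cells, with the same plating and broth competition. Calibrate that dose by colony counts, since elongation can distort optical density, and check cell shape in the actual inocula. Then compare the log competitive indices between groups at 24 hours.

Do not drop the mouse work yet. A clearly lower index from exponential cells would earn the gene its place in the protocol, whereas values near one from both phases would justify continuing only in culture.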